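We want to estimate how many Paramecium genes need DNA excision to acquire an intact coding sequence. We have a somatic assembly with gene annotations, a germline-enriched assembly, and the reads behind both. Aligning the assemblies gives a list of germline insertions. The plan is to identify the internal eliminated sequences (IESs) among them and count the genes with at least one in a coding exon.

Start from excision itself. An IES lies between two TAs, and one TA survives. Let its length include one TA.

Now place IESs of lengths a and b around a retained spacer of s bases. Excision removes a + b bases, leaving two TAs around the spacer. When s is tiny, the aligner cannot anchor there and reports one gap of a + b.

A single cut between the outermost TAs removes a + b + s + 2 bases. That is s + 2 too many, so a one-deletion test generally discards both IESs, and their gene may go uncounted.

The remedy follows, because the somatic TA-spacer-TA motif must also occur inside the germline segment. Search for it, allowing s = 1, in rejected insertions and in local assemblies of unexplained pileups of read-alignment ends. Accept two TA-bounded parts if each reaches about 26 bp, a + b equals the net insertion, and deleting both yields the exact somatic sequence.

This reasoning has no benchmark behind it. Verify splits with spanning reads and some independently prepared amplicons, then count genes.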